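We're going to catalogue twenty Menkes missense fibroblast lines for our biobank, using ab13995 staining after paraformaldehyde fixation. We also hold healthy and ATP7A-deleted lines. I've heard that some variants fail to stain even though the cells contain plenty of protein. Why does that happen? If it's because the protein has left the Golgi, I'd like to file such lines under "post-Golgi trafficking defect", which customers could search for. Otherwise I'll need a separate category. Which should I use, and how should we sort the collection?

Use a separate category, because the cause has not been established. Endogenous ATP7A does stain weakly when it spreads from the trans-Golgi network, as healthy cells show in copper. The unstained variants may be dispersed in post-Golgi vesicles or the plasma membrane, but they could instead be spread through the endoplasmic reticulum or, less likely, have a masked epitope.

Sort the collection as follows.

1. Stain with GS28 as the Golgi marker. For lines with visible ATP7A, compare copper loading with chelation in 50 µM bathocuproine disulphonate for 2 hours. Record Golgi signal that persists in copper as trapping.

2. Blot every unstained line beside your healthy and deleted cells. This step matters most, since roughly a third of such lines can be expected to have a normal band. Use 25 µg of lysate per lane, with ab13995 at 1:1,000 and anti-GAPDH at 1:5,000 overnight at 4 °C. Don't exempt lines on their mRNA amount, as a normal value can accompany either normal or undetectable protein. List lines awaiting a blot as "not detected by staining, protein level unknown".

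3. For weak or absent bands, record the protein as reduced or undetectable, quantify mRNA and sequence RT-PCR products spanning the mutated exon. Apparent missense changes can cause exon skipping. Compare with healthy cells, which skip exon 10 in some transcripts themselves.

4. Where protein is reduced but mRNA amount and splicing are normal, compare cultures at 30 °C and 37 °C, or with and without about 20 µM bortezomib for 20 hours. More protein supports instability. If there is no increase, record the cause as unknown.

5. For unstained lines with normal bands, locate the protein before assigning any trafficking defect. Fractionation or surface labelling is the first thing to try.

Create the searchable category "protein present, location unresolved", and file that last group there.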